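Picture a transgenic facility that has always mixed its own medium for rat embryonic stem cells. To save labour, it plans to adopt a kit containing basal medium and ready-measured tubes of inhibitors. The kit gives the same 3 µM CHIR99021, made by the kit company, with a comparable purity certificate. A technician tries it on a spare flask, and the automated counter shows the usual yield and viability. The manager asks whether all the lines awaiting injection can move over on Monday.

I would tell her to leave those lines where they are until somebody has looked at chromosomes. In buying the kit, she has also changed her source of CHIR99021. In rat ES cells, that can double the aneuploid fraction, or worse, in about three passages. The cultures can grow and survive much as before, so the counter gives no warning. Related impurities may be responsible, though that is unproven, and a purity percentage does not tell you what the remainder does.

So what should you do? Keep the valuable cells frozen or in the established medium, and save some of the old inhibitor. Thaw one karyotyped vial and divide it. Give both halves the same medium, except that one gets the old CHIR99021 and the other gets the kit's. A third flask can test the complete kit. Repeat with a second line if you can.

Carry them through at least three passages, about two days apiece. Then code the slides and score G-banded metaphases, noting which chromosomes are lost or gained. You need about 55 per culture for an 80 percent chance of catching a 25-point fall in euploidy. Twenty will show you only a disaster.

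Call the old euploid fraction a and the new one b, from m and n metaphases. The fall is a − b, and its approximate 95 percent margin is 1.96 × √[a(1 − a)/m + b(1 − b)/n]. Approve the source only if b meets your injection standard and the fall plus its margin is smaller than the loss you would refuse. If you cannot tell, count more. If it fails, go back to the old compound and unexposed cells. Either way, write supplier and lot on every karyotype, and check again before injecting.

The evidence here is narrow, and this kit may be perfectly good. Your own paired flasks are how you find out.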